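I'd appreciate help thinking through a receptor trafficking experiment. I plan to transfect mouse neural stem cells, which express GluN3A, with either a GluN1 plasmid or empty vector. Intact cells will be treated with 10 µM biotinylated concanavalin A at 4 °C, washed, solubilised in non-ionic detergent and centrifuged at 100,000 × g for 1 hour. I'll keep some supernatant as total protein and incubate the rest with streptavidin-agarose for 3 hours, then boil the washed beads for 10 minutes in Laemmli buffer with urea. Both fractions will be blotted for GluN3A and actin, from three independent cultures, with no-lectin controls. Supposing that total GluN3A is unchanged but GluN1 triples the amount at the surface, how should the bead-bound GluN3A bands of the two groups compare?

At 4 °C, endocytosis is largely arrested, so concanavalin A will label glycoproteins exposed on the intact cells. Could the pull-down nevertheless miss surface GluN3A? That would require the receptor to escape labelling or the lectin complexes to fall apart. GluN3A has a large, N-glycosylated extracellular region, concanavalin A binds NMDA receptors well, and its binding survives non-ionic detergent. Streptavidin holds the biotin tightly, and boiling in Laemmli buffer with urea releases the receptor from the lectin.

Recovery need not be complete, either. Both groups undergo the same procedure, so losing a similar fraction weakens both bands while preserving their ratio.

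Total GluN3A and input actin should match between groups, with little or no actin on the beads and essentially no GluN3A in the no-lectin pull-downs. With exposures in the linear range, the bead-bound GluN3A band should be about three times as intense in GluN1-transfected cultures as in empty-vector cultures, after normalising each to its total.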